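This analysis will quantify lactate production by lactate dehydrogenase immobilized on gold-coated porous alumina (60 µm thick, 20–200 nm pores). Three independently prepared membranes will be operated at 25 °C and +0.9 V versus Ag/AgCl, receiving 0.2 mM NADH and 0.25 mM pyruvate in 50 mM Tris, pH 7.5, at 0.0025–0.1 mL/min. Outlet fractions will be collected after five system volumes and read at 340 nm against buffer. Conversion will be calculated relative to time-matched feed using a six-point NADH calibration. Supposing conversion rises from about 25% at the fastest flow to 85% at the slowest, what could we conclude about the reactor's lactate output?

Absorbance at 340 nm measures NADH disappearance, which equals lactate formation only if the enzyme is the sole significant consumer. Time-matched feed corrects for spontaneous decay, and the calibration validates the concentration scale, but neither detects another reaction inside the membrane.

Unpolarized gold would be a modest concern. Gold held at +0.9 V versus Ag/AgCl, however, is an anode at a potential sufficient to oxidize NADH directly to NAD+, removing the absorbance without making lactate. Reduction of NAD+ is not credible at that potential. Diffusion across these pores takes roughly tens of microseconds or less, far shorter than the likely residence time, so NADH meets the gold repeatedly wherever the walls are coated. Protein coverage and fouling may slow oxidation but cannot be assumed to prevent it.

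The required current is small. At the fastest flow, 25% conversion represents 5 nmol of NADH per minute, and at the slowest, 85% represents about 0.43 nmol per minute. At two electrons per molecule, roughly 16 and 1.4 µA would explain the entire losses, both plausible for porous gold. Slower flow increases electrochemical and enzymatic conversion alike, so the trend cannot distinguish them, and all three membranes could reproduce it.

The results would therefore establish only upper limits on lactate output: about 0.05 mM, or 5 nmol per minute, at the fastest flow, and 0.17 mM, or 0.43 nmol per minute, at the slowest. Actual output is probably lower, possibly by most of the signal. Lactate should be measured directly in the outlet, for example by HPLC. Running the same membranes without pyruvate at +0.9 V would reveal direct oxidation, although simple subtraction is imperfect because the two routes compete for NADH. Since the enzyme needs no applied potential, operation at open circuit with a pyruvate-free control would give a cleaner measure of its activity.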